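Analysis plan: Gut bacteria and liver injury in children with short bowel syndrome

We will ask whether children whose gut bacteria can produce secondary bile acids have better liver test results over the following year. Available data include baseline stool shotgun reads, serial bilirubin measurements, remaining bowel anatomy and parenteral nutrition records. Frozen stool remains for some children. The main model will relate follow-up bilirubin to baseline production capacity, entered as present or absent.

Short bowel stool can contain matches to baiA, baiB, baiCD, baiF and baiH while holding almost no secondary bile acids, probably because these genes have widespread homologs. Summed hits or a majority rule would put noncarriers in the carrier group and could hide an association with bilirubin.

We will therefore define capacity by baiE. Detection of baiG or baiI will strengthen a positive, but their absence will not overturn it, because some producers lack them. Discordant samples will have their alignments inspected and will be omitted in a sensitivity analysis, as will shallow negatives.

References will cover all eight proteins across Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, with homologs as decoys. Detection will initially require two independent fragments at 80% identity over 30 residues. If carriers appear to be missed, we will broaden the references, since relaxed thresholds can admit baiE-like genes outside complete operons.

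These markers have not been independently validated. Before fitting the model, we will compare calls with deoxycholic and lithocholic acids in the stored stool.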